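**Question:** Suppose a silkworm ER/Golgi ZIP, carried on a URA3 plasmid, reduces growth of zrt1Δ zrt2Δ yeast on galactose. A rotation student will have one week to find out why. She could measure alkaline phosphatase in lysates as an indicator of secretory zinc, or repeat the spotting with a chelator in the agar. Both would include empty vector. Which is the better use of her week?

**Best answer:** One option observes a change, and the other tries to undo one. This matters whenever a process has two linked consequences, as moving material across a membrane does. The harmless consequence accompanies the symptom just as faithfully as the harmful one, so whichever you choose to measure will look guilty.

An active ZIP should lower secretory zinc and raise cytosolic zinc together. Your student could well find reduced phosphatase activity and conclude that the cells are slow because their secretory pathway is starved. Yet that pool can fall while growth is apparently being limited by excess zinc in the cytosol, even with both importers deleted. This picture comes from indirect evidence on a single ZIP, so hers needs its own test.

Have her do the spotting, with TPEN as the chelator because it gets inside cells. She should put both strains on plain galactose medium and on the same medium with 20 µM TPEN, dropping the concentration if the vector strain grows poorly. The ZIP spots must actually get stronger, since a fading control proves nothing. Withdrawing zinc should help neither a starved organelle nor a cell burdened by expression, so recovery would point to cytosolic excess. A spare plate can carry 3 mM ZnCl₂, but she should read worsening there only as support for a TPEN rescue, since alone it could be two separate stresses.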